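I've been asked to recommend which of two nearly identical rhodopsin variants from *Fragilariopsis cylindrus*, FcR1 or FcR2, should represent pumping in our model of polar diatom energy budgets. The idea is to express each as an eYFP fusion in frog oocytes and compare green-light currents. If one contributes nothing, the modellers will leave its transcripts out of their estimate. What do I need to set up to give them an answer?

I should give both variants a targeting leader and put the Kir2.1 Golgi trafficking signal between rhodopsin and eYFP before comparing them. Joining eYFP straight onto FcR1 costs most or all of its oocyte current. Simply removing the tag won't save me, since unmodified FcR1 manages a few nanoamperes at best and unmodified FcR2 gives nothing, probably because little reaches the surface. Yet the two pump comparably in the optimized construct. I could easily make the modellers discard a working pump.

I'll replace the native N terminus (27 residues in FcR1) with rat gastric H+/K+-ATPase β-subunit residues 1–105 plus *Coccomyxa subellipsoidea* rhodopsin residues 1–10. After the rhodopsin come the trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal.

I also need untagged and directly tagged versions with that same leader, and a known pump, all in one batch. Each oocyte gets 30 ng of cRNA and two to three days in 1 µM all-trans-retinal before illumination near 530 nm.

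I'll base my recommendation on the matched optimized constructs, and exclude neither variant because a simpler construct stays silent.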